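How much can a label change the thing it labels? In one kind of binding assay, you follow a fluorescent peptide as inhibitors push it off a protein. Yet adding the dye can make a soluble peptide insoluble, for unknown reasons. The way out is to label another partner that binds the same site.

Or take a light-activated probe that crosslinks to the RNAs a drug binds. Build in a capture tag, and unrelated RNAs can swamp the real target, probably because the tag or linker sticks to them. So you add the tag after crosslinking.

The mechanisms may differ, but neither labelled molecule is a faithful substitute for the original. Now consider an embryo.

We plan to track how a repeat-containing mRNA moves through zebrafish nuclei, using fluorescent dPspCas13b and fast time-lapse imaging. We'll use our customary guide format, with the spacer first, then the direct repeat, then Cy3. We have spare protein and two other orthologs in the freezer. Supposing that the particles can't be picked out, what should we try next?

Our altered molecule is the guide, and its dye sits on the very segment that the protein must grasp. Cy3 there can wipe out labelling, probably through faulty folding or recognition. You might abandon a perfectly usable ortholog. And don't reach for the spare protein, because extra dPspCas13b raises background.

Unlike the peptide, this carrier is known to have a tolerant site, so we needn't change molecules or postpone labelling. Remake the guide with Cy3 on its 5′ spacer end and an untouched repeat. If you want stabilising chemistry, put 2′-O-methyl phosphorothioate on the first three spacer nucleotides. Inject old, new and unmodified guides side by side, with a non-targeting control. If position was the trouble, the new guide should reveal nuclear particles in the protein channel.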